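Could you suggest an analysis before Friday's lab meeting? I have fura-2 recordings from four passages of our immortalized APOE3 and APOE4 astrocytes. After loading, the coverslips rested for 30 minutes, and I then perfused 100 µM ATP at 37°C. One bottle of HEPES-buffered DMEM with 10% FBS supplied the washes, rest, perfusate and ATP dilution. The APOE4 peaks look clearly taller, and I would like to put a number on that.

The standard approach is to compare peak heights directly, and its weakness is that serum-free baths can inflate APOE3 peaks to APOE4 levels within minutes. Your cells had 10% FBS from washing through stimulation, so that problem does not arise, and you can proceed normally.

Correct both wavelengths for background, compute F340/F380, and take peak minus baseline for each cell. Average by genotype within each passage, then compare the four pairs of means. Present the difference with its confidence interval, and name the recording medium on your slide.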